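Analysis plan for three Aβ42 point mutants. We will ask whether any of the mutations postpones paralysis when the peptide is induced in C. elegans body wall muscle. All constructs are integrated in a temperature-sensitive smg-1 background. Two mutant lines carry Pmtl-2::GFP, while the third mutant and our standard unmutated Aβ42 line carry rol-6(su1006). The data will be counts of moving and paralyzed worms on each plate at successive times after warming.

Pair each mutant with an unmutated Aβ42 reference that has its own marker and smg-1 background. This requires adding a GFP-marked reference before work begins. Rollers become paralyzed later than GFP worms bearing an identical construct, so using our standard line throughout could conceal real protection in the two GFP mutants.

A pilot for each marker will set the observation window. Synchronized third-stage larvae will move from 16°C to 25°C, and two-hourly scoring will begin 12 to 18 hours afterward, toward the early end for GFP lines. Each of at least three runs will include three populations per genotype, together exceeding 100 worms.

The primary outcome will be the mutant's time to 50% paralysis minus that of its paired reference in the same run. We will neither rank raw times across markers nor adjust them with a fixed offset.

Because weak expression also imitates protection, we will immunoblot samples taken about 24 hours after warming, sum monomer and oligomer signals over each lane, and normalize to loading.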